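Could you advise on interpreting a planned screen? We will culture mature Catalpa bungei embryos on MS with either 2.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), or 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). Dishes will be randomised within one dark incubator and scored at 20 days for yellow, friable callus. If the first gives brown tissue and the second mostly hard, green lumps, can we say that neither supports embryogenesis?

People often ask about uneven incubator conditions, but randomising the dishes deals with that. I would question your use of an early appearance to stand for a later ability. Such a marker is learned in the systems where it works. Elsewhere, development may pass through a stage that looks quite different, and the marker then scores a success as a failure.

Your marker is yellow friability, and your two outcomes would both get zero despite having different futures. With these embryos, the brown callus from 2,4-D and low BA dies when subcultured, for reasons that remain unexplained. The green lumps are the starting material for embryogenic tissue. You would be abandoning the medium that works.

Record green, yellow and brown callus separately, and keep the green, compact pieces, which you can expect on a little over half the explants on your second medium. Transfer them to DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days. Then take the yellow-green callus back to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. The evidence covers only one genotype, but look for roughly one piece in seven to become embryogenic within about three weeks of that last transfer, and hold your conclusion until then.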